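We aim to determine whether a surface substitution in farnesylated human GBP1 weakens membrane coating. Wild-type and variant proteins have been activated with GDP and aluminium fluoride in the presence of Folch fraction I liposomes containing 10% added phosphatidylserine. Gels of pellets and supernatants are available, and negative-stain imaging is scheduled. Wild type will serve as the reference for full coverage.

The comparison will be repeated on brain polar lipid extract, with Folch plus 25% cholesterol as a secondary condition. On the original lipids, even wild type should mostly bury its farnesyl groups in free discs and stacks, regardless of added phosphatidylserine. These sediment unaided, so the gels cannot measure coating. We will score a coat only where activation increases protein-to-lipid FRET and micrographs show a fringe following vesicle outlines, judged against liposome-free controls. Since findings conflict across laboratories, the experimenter will first check wild-type binding on all three mixtures.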